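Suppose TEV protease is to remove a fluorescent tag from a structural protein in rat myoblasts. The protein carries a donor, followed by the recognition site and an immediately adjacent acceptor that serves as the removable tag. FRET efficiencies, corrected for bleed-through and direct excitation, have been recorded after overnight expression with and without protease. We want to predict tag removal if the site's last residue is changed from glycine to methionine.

Each cell's efficiency averages over intact molecules, which transfer energy, and severed ones, which essentially do not. Hence R = E(with protease)/E(without protease) approximates the uncut fraction.

Treating cleavage as first order, and ignoring continuing synthesis, gives R = exp(−kt), where k is the rate constant and t is time. Multiplying k by a factor f gives exp(−fkt) = R^f.

When kt is enormous, as with excess purified enzyme, even a slower variant finishes. Beside a folded domain in cells, kt can remain below one overnight, leaving half or more uncut. Taking f as very roughly 0.1 for methionine then puts R above 0.9, so removal nearly stops.

The useful move is therefore to raise k. Preserve glycine and insert roughly ten residues of charged spacer before the acceptor, which probably improves access. Removal can then approach completion without loss of the freed tag.

These magnitudes are unverified in myoblasts. Titrate protease, compare constructs at a matched subsaturating dose, and require uniformly near-zero R with a calibrated donor-to-acceptor ratio near one.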